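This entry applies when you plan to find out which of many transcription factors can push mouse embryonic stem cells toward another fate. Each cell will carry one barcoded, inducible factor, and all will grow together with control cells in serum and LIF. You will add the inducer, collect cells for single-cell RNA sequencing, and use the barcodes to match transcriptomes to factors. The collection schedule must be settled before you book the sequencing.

1. Collect the main sample about 24 hours after induction. Many potent factors have shifted the transcriptome by then. They often also lower net growth and raise cell death, so some dwindle, and waiting until day 3 or 5 yields fewer hits even while most of the library remains detectable. The disadvantage may come from differentiation itself or from overexpression toxicity.

2. Score each factor by the distance between its cells' transcriptomes and those of controls, which measures how far it has moved them.

3. Add a second collection if slower responses matter, since day 1 misses some. A reasonable time is 72 hours.

4. Print cell counts beside scores at each collection. A factor with too few cells to score has not been shown to be inactive.

5. Test persistence separately, since an early shift does not establish a lasting one. For example, induce individual lines for three days, withdraw the inducer, and profile on day 7 against uninduced and continuously induced cells.

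6. Keep every early hit that later vanishes, and retest it in its own well.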